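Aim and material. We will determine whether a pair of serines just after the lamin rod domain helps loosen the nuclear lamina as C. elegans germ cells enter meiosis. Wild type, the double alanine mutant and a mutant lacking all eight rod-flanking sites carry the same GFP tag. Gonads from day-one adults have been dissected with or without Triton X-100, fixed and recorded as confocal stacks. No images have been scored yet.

Outcomes. Redistribution in unextracted gonads will be a primary outcome alongside extraction. Residual phosphorylation can leave lamin extractable without supporting its normal shift into the nuclear interior, so extraction alone could wrongly clear these serines.

Redistribution. We will select one equatorial plane for each mitotic and crescent-shaped transition-zone nucleus, since projections blend rim and interior. Mean intensities will give Q = (rim − background)/(interior − background). Each gonad will contribute one value, D = mean transition-zone Q/mean mitotic Q, expected to be below 1 in wild type. We will compare D directly between genotypes and set sample size from pilot variance.

Extraction. Meiotic rim intensity will be expressed as a percentage of mitotic rim intensity within each treated gonad. Wild type must lose signal at entry and regain resistance by mid-pachytene, while the eight-site control must retain signal.

Interpretation. A D shifted toward 1 will indicate a contribution if extraction is normal, and strong impairment if lamin resists extraction. Two normal results will be reported as no detectable effect. Evidence for the ratio's greater sensitivity is limited, so we will rely on concurrent controls without a fixed cutoff.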